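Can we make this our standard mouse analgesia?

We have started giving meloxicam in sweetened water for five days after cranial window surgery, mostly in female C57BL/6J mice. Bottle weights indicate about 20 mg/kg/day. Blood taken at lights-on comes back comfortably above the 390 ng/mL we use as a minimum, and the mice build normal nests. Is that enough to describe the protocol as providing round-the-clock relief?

Signing off now would mistake a near-peak concentration for an all-day level. You sampled just after the night's drinking. Mice drink little in daylight, and they clear half their meloxicam in about 2.3 hours. Multiply your result by 0.5^(hours ÷ 2.3) to estimate the decline without intake. Only about 3% remains after twelve hours, so expect late-day values below your minimum despite good bottle weights. That threshold comes from dogs and cats, so breakthrough pain is plausible rather than proven.

There is also a safety problem. Five days at this dose can produce gastrointestinal inflammation, substantial weight loss and sometimes peritonitis, with females faring worse. Good nests do not exclude injury.

Have your veterinarian assess the current animals today and switch the drug or route, without raising the dose. Carprofen has better support for use in water, provided you confirm relief for your surgery and cover early recovery separately. If the replacement is untested, check plasma at both lights-on and lights-off, early and late in treatment, and obtain stomach and small-intestine histology in both sexes.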